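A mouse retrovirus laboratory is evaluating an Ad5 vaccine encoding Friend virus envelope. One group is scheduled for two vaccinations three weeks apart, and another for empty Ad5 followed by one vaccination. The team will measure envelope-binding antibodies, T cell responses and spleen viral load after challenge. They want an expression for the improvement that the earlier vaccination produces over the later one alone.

The antigen comes from Friend virus, which makes even the direction of the comparator's bias uncertain. In mice, prior Ad5 ordinarily reduces or abolishes antibody and CD8 responses to antigens it later encodes. Yet binding antibodies to Friend virus antigens can rise, for unknown reasons. Antibodies to epitopes displayed on the capsid fiber can rise too.

1. Let m be the mean log titer after one vaccination of a previously unexposed mouse. A group given buffer and then vaccine measures B = m.
2. Earlier exposure to the vector shifts that response by v. Empty vector followed by vaccine therefore gives C = m + v.
3. Including envelope in the first injection adds a further shift, s. Two vaccinations give A = m + v + s.
4. The improvement the team wants is A − B = v + s. Their planned comparison yields only A − C = s.
5. The missing term is C − B = v. When v is negative, as it usually is, A − C overstates the improvement. When v is positive, it understates it. No number of mice in A and C can reveal v.

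The essential change is therefore to run B as the primary comparator, matching vaccine dose, route and timing. Add a group given buffer twice as the challenge baseline, and verify exposure by anti-Ad5 serology.

Estimate v with a confidence interval and a two-sided test for antibodies, then T cells, then viral load, where lower means better. More antibody need not mean more protection, which has improved only with a capsid-display vector. Envelope has no known CD8 epitope, so a blank CD8 assay cannot demonstrate suppression. Likewise, undetectable virus in A and C cannot demonstrate equivalence.

Evidence for the Friend virus exception is thin and confined to one mouse strain, and laboratories obtain opposing results on similar schedules. Expect suppression, and let your own C − B settle the sign.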